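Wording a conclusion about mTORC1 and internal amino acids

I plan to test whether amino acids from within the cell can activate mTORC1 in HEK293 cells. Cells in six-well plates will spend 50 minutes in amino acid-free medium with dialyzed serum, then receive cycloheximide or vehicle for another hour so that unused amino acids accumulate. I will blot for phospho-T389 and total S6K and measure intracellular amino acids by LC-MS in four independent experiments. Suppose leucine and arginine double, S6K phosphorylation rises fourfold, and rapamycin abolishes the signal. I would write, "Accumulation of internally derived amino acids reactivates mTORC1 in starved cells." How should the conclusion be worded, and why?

We can be reasonably comfortable about where the amino acids come from. The medium has none and the serum is dialyzed, and although cells can digest serum protein, their own protein turnover is the likeliest source over this interval. The readout looks sound too. Total S6K controls for abundance, a fourfold rise across four experiments is substantial, and rapamycin sensitivity ties T389 phosphorylation to mTORC1.

Our difficulty is the link between the two measurements. Cycloheximide raises amino acid pools by stopping translation, which also stops the replacement of short-lived proteins. One of those is REDD1, an mTORC1 inhibitor acting through TSC, which turns over in minutes. An hour is ample time to lose it. We could therefore see amino acids accumulate and S6K phosphorylation rise as parallel effects of the drug, without the first causing the second.

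Does anything we have separate those readings? Rapamycin would abolish the signal either way, and LC-MS shows that the pools grew without showing that the growth mattered. We might argue that losing an inhibitor should do little in starved cells, since mTORC1 still needs amino acid input. But starvation leaves some input, and four times a very low baseline may still be modest activity. Equally, doubling depleted leucine and arginine may or may not carry them into the range their sensors respond to. Our explanation stays plausible, but more replicates would not distinguish it from the other.

We should write, "In amino acid-starved HEK293 cells, cycloheximide doubled intracellular leucine and arginine and increased rapamycin-sensitive S6K phosphorylation fourfold. This is consistent with mTORC1 activation by internally derived amino acids, but does not exclude other effects of translation arrest, such as loss of the short-lived inhibitor REDD1." We can be confident that mTORC1 signaling rose, while its cause remains open.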